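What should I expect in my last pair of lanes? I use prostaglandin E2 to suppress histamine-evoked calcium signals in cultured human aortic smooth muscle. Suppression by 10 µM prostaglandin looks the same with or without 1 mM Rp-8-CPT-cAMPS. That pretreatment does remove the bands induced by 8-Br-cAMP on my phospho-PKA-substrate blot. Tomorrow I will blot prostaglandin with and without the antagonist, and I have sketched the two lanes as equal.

Best answer: Sketch the antagonist lane weaker, though still above basal.

Your calcium assay can be far more sensitive to prostaglandin than cAMP accumulation is, possibly by a hundredfold or more. A small, saturated pool of PKA may be enough for full suppression. Your antibody sees substrates throughout the cell, including places where the antagonist competes successfully with cAMP. The calcium result therefore cannot tell you that the bands will survive. Nor does the analog result promise complete loss, since receptors may deliver very high cAMP locally.

Include untreated and antagonist-only lanes, normalize for loading, and subtract the appropriate basal value from each stimulated lane. Divide the increase with antagonist by the increase without it, and subtract that ratio from one to get fractional inhibition. Compare with an 8-Br-cAMP dose that gives equally strong uninhibited bands.

Also repeat the calcium assay over a full prostaglandin dilution series. I would expect the same maximum with roughly a threefold rightward shift, although the evidence for that size is thin, so measure it yourself.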